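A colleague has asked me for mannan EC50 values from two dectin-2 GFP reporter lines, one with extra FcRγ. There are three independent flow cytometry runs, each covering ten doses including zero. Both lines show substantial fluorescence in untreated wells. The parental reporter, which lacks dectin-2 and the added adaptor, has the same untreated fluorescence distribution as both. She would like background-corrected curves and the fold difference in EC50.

A bright blank with extra adaptor makes me think of the lectin detecting the culture's own glycans. That is the likely explanation when the baseline depends on the receptor and climbs with the adaptor, and it would call for two days in mannose versus galactose. Here, though, the parental cells are just as bright without dectin-2. Neither construct has raised or broadened the baseline. This background belongs to the underlying reporter line, so sugar competition is unnecessary and ordinary correction is appropriate.

First, I'll apply the same gates for live single cells to every sample and confirm that detector settings were constant within each run, with the brightest samples on scale.

Second, I'll take the median GFP for each well and average any technical replicates. From each value, I'll subtract the untreated value for that line in that run. I'll keep small negative values, since clipping them would bias the bottom of the curve.

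Third, I'll fit each line in each run to y = b + A × dⁿ/(EC50ⁿ + dⁿ), where d is dose, A is response amplitude and n is the Hill coefficient. The offset b should be near zero. I'll inspect the residuals and make sure the top doses reach a plateau, because otherwise the EC50 is poorly constrained.

Fourth, I'll calculate the difference in log₁₀ EC50 between the lines within each run. The 95% interval is the mean difference plus or minus 4.30 standard errors, given three runs. Taking antilogs gives the fold difference and its interval.

Finally, I'll send her the corrected curves, amplitudes and EC50 values, with the untreated histograms to show the shared background. I'll describe any shift as a change in half-maximal dose, which is what she asked about and what these fits measure.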